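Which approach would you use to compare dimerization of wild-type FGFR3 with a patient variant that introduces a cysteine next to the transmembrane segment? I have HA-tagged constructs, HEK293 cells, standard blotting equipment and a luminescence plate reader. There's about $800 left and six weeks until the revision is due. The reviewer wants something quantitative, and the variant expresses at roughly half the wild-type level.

I'd use nonreducing anti-HA blots, with expression matched by DNA titration. An extra juxtamembrane cysteine probably creates a disulfide-linked dimer, which you can quantify with your existing constructs.

Transfect six-well plates with about 0.1, 0.25, 0.5 and 1 µg of each construct, keeping total DNA constant with empty vector. After 24 hours, serum-starve for four hours, wash in cold PBS with fresh 20 mM N-ethylmaleimide, and include it in the lysis buffer to prevent disulfides forming afterward. Split each lysate, heat at 70 °C for ten minutes with or without 100 mM DTT, and run on separate 6% or gradient gels. Wet-transfer overnight at 30 V in the cold, since the dimer will be around 250 kDa.

Using unsaturated exposures, plot dimer/(dimer + monomer) against total receptor from the reduced samples, normalized to total protein. Four independent transfections with overlapping expression ranges should answer the expression objection. R248C makes a good positive control if you can borrow it. Also compare the mature and immature receptor bands, because ER retention could explain both low expression and disulfide bonding. If the variant is mostly immature, spend some money on surface biotinylation.

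This assay misses noncovalent wild-type dimers, so call the result the covalent dimer fraction. For a fairer overall comparison, buy BS3 and crosslink intact cells at 1 to 2 mM in PBS for an hour on ice, quench with 20 mM Tris, and run reducing gels. Include wild type with 50 ng/mL FGF1 plus heparin as a control. Allow a week for piloting and three for replicates.

NanoBiT is better if the reviewer explicitly wants live-cell measurements, but it needs new fusions and its own expression matching. I'd only attempt it on your budget if you can borrow the vectors.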